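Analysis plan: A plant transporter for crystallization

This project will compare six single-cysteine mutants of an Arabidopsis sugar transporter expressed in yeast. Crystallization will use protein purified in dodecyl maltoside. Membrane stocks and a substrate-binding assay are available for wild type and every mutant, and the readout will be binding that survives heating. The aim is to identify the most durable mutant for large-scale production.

All seven proteins will be purified in dodecyl maltoside, heated, and sampled onto ice. Each score will be binding after heating divided by binding beforehand.

Membrane stability will exclude nothing, because it can mislead. In human CB2, changing the palmitoylated tail cysteine to serine spares membrane stability but greatly weakens receptor purified in Façade-TEG with cholesteryl hemisuccinate, while a nearby mutant suffers in membranes and hardly at all purified. That reversal is established only for that pair and system. For our transporter, the highest-scoring mutant in dodecyl maltoside will enter production.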